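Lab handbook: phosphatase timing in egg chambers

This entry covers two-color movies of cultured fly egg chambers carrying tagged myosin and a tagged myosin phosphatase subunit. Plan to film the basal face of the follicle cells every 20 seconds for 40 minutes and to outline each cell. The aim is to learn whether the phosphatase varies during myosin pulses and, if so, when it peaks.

Measure both proteins in a small medial region where myosin gathers, and compare those traces with the whole-cell basal means. The phosphatase pulses there about a minute behind myosin, while its whole-cell mean hardly moves.

1. Place the region using myosin, which marks where the phosphatase accumulates. Try aligning frames on the cell centroid, averaging over time, and fitting a square within the brightest medial patch's half-maximum contour.
2. Hold the square fixed relative to the cell and repeat with other sizes, so that you can spot a size-dependent result.
3. Correct bleaching and divide each trace by its mean to make the channels comparable.
4. Find the τ maximizing corr[myosin(t), phosphatase(t + τ)] in the square, where the rhythm is visible. Positive τ means the phosphatase follows.
5. Image an inert fluorophore, since contraction and focus shifts can mimic recruitment.
6. Sum the signal outside the patch, because losses there probably explain the steady mean. If they roughly match the patch's gain, report redistribution. If they do not, report local enrichment only.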